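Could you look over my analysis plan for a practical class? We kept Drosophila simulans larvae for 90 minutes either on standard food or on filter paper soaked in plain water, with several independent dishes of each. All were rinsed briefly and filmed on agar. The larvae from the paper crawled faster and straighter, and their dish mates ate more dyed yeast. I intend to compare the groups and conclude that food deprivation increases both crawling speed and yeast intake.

Your plan is sound. Faster crawling needs a second explanation when larvae are deprived on concentrated sugar, such as 20% sucrose, which draws water from them and makes them thirsty as well as short of protein. Yours spent the whole period on paper soaked in plain water. They could drink freely and faced no concentrated solute, so thirst does not explain their speed, and a recovery period on water would add nothing.

Go ahead with the comparison. Calculate each larva's mean speed, and calculate straightness as net displacement divided by path length over a fixed interval. Average those values within each dish, then compare treatments using dishes as the replicates. Analyze yeast intake the same way, and report each difference with its confidence interval.

Keep the conclusion as you worded it. The paper supplied no nutrients of any kind, so "food deprivation" describes the treatment accurately. Your class can report that 90 minutes without food made the larvae crawl faster and straighter and eat more yeast.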